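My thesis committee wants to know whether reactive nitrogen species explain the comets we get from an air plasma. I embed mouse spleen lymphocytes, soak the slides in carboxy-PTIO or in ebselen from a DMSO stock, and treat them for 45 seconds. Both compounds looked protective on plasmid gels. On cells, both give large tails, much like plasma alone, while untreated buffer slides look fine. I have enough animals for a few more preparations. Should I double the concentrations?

Spend the next preparation on slides that get the compounds but never see plasma. Your tails may come from the soak, in which case doubling it could make matters worse. Living cells can be injured in ways that a plasmid cannot, and carboxy-PTIO is capable of giving lymphocytes a damage score of about 60% unaided, which plasma then leaves unchanged. The mechanism is unknown, the evidence is sparse, and some other cell assays show no harm, so let your own slides decide.

First, soak unexposed slides in carboxy-PTIO, ebselen, matched DMSO or buffer, at your usual concentrations, duration and temperature. Add a positive control. Inspect the gels too, because concentrated DMSO harms cells and can dissolve agarose. If ebselen needs that much solvent, drop it.

Second, dilute any reagent that scores above buffer beyond replicate variation, or shorten its soak. Make sure the gentler condition still works on plasmid. If none does both jobs, choose another scavenger.

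Third, take each surviving reagent and its vehicle through 0, 10, 25 and 45 seconds, using at least three independent preparations and keeping scores short of the maximum.

Fourth, look at the uncorrected curves. Reagent damage starts high and stays there. Protection starts normally and climbs slowly. True lack of protection follows the vehicle all the way, and only that pattern justifies exploring uptake, depletion or an irrelevant target.

Fifth, if the unexposed scavenger and vehicle scores, S₀ and V₀, are low and close, combine them with the exposed scores, S and V, to get protection as 1 − (S − S₀)/(V − V₀). A toxic reagent's flat curve would falsely return 100%.

Finally, back any assignment with a direct measurement or an unrelated scavenger, because these compounds have several targets.

Until the controls are clean, tell your committee that the plasmid findings cover naked DNA only, and that possible reagent damage leaves the cellular question open.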